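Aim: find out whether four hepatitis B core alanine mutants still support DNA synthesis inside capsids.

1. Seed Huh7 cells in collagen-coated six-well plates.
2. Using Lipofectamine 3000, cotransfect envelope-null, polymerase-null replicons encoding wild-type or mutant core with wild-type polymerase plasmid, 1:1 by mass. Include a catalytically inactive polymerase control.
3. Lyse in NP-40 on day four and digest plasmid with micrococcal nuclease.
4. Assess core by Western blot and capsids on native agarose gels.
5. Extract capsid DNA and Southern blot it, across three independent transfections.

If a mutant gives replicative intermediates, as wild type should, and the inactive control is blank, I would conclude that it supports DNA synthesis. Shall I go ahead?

The proposed conclusion rests on a positive Southern signal, so the main question is whether that signal could arise without functional mutant core. Residual plasmid is one possible source. Micrococcal nuclease removes unprotected DNA, replicative intermediates have a characteristic migration pattern, and the inactive polymerase control contains comparable input DNA. A blank control therefore argues strongly against carryover.

Rescue by wild-type core would also mislead, but Huh7 cells contain no hepatitis B genome, and the polymerase reading frame includes only the end of the core gene, so an ordinary polymerase plasmid cannot supply assembly-competent core. Recombination between plasmids might repair a mutation in the shared region, but is unlikely to be frequent enough to give a convincing Southern signal. The same overlap means that core substitutions could alter polymerase, which the design avoids by disabling the replicon's copy and supplying wild-type enzyme separately.

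Polymerase preferentially packages the RNA from which it was translated, so supplying it separately may reduce yield. Nevertheless, it can act on a polymerase-null pregenome carrying an intact packaging signal, and the wild-type core sample tests this directly. The envelope-null background also prevents differences in virion secretion from distorting intracellular DNA levels.

Finally, a mutant could form fragile capsids that admit nuclease and lose DNA already made. That would make a blank mutant lane ambiguous, even with the Western blot and native gel, but it would not create a false positive. Likewise, a mutant might make minus strands without completing relaxed circular DNA, yet it would still support DNA synthesis. The stated conclusion claims neither normal efficiency nor full maturation.

The risk of a misleading positive appears low, and replicative intermediates alongside a blank inactive control would support the conclusion with good confidence. Go ahead as planned.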